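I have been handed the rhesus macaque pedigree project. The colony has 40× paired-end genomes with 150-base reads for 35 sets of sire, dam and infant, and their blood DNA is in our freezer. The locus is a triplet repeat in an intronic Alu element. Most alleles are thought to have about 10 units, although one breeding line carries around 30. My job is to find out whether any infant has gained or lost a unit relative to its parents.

The obvious first move is to run HipSTR or ExpansionHunter, since 90 bases fit within a read. But few reads will cross that repeat with usable flanks, and Alu flanks anchor poorly. At such a locus, these callers can disagree with long-read amplicons in most carriers of longer normal alleles. That evidence is narrow and may not transfer to macaques, but any miscall could pass for a mutation. Nor can I retest only odd trios, because a missed allele can look cleanly homozygous.

So every animal gets deep long-read amplicon sequencing, and the genomes supply SNP haplotypes for tracing transmission. I will run long-range PCR from unique flanks, record gel sizes, and aim for about 3,000 nanopore reads through the repeat per animal. Then I will run TRGT with fixed boundaries and inspect reads for stutter and dropout.

Depth will not remove basecalling bias, so all three members of every trio get one project-wide model. Before calling counts exact, I need capillary sizing on a subset, including any apparent mutants and their parents.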